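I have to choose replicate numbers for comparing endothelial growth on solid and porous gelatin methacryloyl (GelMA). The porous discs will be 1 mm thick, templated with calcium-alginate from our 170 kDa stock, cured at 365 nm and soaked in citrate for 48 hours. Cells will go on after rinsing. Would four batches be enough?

Ultraviolet damage is the usual concern, but the cells arrive after curing.

I'm less sure about relying on large molecules to cross dense material, since poor passage biases every replicate alike. Whole-embryo RNA staining can miss early facial expression, possibly because probes penetrate badly.

Here alginate must travel out through GelMA. If it stays, more batches will only make me more confident in attributing its effects to porosity.

Citrate can dissolve 170 kDa alginate yet leave it inside for two days, probably because the network holds long chains. I'll stir a 20 mg/mL solution at 80 °C for three days, dialyze at 3.5 kDa and freeze-dry. At about 16 kDa, it should clear in 48 hours. Not every lab finds the same, so I'll image fluorescein-labeled pilot discs before and after leaching, alongside unheated controls. Once the centers clear, I'll estimate batch variation and set the replicate number.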